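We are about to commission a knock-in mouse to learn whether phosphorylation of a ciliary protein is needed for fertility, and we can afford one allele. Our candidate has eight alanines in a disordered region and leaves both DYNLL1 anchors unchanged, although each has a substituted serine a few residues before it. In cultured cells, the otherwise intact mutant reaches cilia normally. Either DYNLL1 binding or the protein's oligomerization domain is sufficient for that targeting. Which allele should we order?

Mutating every site and checking localization is customary, but intact oligomerization can conceal weakened DYNLL1 binding. Substitutions upstream of anchors can loosen each motif, with cumulative effects, so infertility might be wrongly blamed on lost phosphorylation.

Choose an allele that preserves both anchors, at least five residues before each, and a few after. Before ordering, test it in cells using an oligomerization-defective backbone, alongside each flanking substitution alone and both together. Compare binding and targeting with parent and anchor-disabled proteins. The resulting mouse will test only the sites you changed.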